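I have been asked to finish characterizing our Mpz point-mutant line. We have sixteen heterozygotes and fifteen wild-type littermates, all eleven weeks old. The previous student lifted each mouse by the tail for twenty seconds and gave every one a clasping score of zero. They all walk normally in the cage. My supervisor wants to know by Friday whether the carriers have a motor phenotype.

Those zeros only tell me that nothing clasped within twenty seconds. Any neuropathy in young carriers is likely to be mild, and such mice can hold their legs apart for a minute or two before slowly drawing them in. Most wild types are still spread at six minutes, so the scoring may have ended before the groups diverged.

I need approval to film one unbroken six-minute suspension per mouse, from a fixed support, with the belly toward the camera. I will stop for distress. I cannot assume that several brief lifts would do the same job.

With genotypes hidden, I will measure the angle between the hindlimbs at 1–2 and 4–5 minutes, since a score could miss partial narrowing. Each mouse's late average will be my main outcome, and late minus early will describe its closure.

Those windows rest on one model at one age, so I will also plot every minute and check that our controls stay open. Any narrowing will need rotarod and nerve conduction follow-up. For now, I am leaving the phenotype undecided.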